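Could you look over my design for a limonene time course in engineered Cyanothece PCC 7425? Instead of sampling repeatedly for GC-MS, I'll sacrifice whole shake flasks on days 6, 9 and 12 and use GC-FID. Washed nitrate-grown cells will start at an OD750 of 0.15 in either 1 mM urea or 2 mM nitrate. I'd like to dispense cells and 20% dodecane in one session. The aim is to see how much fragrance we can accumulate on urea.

Limonene recovered from this strain on urea depends on when the dodecane arrives. Dilute urea cultures covered on day zero grow less and deliver less product, whereas nitrate cultures grow almost normally. Harvesting whole flasks or changing detectors won't remove that handicap. A three-day head start shrinks it, though your urea yield will still reach only about half the nitrate figure at most. Plot product per culture volume so that lost growth stays visible, and mark when collection began. Split the dispensing into two sessions: cover the nitrate flasks immediately and the urea flasks 72 hours later.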